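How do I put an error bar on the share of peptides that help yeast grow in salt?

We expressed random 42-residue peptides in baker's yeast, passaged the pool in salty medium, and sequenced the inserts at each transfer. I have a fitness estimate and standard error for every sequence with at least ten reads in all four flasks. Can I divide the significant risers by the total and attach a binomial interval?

**Best answer:** Group related sequences first. Mutation or library construction can produce near-identical variants that clear ten reads in every flask. One family can supply a fifth of your list, skewing the rate and making the interval too narrow, although your library may have none.

Count mismatches between all pairs, run single-linkage clustering at several cutoffs, and choose one where membership stays stable. Keep each family's member with the smallest standard error. Divide significantly rising representatives by the number of families, and use those counts for your interval. Fit any regressions to the representatives too.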